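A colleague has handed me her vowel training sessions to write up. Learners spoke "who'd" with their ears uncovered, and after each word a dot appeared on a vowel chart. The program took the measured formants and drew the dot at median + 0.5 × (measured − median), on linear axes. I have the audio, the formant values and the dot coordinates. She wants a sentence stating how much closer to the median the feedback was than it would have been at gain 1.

That formula gives me pause when it drives live audio. There, imperfect tracking and filtering can leave much more deviation than requested, and I would have to measure the headphone signal before quoting any reduction.

Her feedback, however, was a dot placed directly at the calculated coordinates. No speech was refiltered, so the arithmetic describes what learners were shown. Any error in the formant estimate gets halved along with the rest of the displacement. I will simply write that the dot appeared half as far from the median as it would have at gain 1.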